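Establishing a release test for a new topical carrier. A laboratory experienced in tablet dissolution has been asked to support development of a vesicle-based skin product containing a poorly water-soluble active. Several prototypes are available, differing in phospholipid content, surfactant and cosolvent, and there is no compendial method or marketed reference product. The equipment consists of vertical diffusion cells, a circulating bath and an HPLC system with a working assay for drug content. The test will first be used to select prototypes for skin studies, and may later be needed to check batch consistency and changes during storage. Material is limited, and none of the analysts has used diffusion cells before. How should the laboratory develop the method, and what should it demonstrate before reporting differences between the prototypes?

Choose the membrane using every prototype, especially the most lipid-rich, then show that the method is repeatable and detects deliberate changes.

- Compare rate, lag and retained drug (extracted with ethanol) on at least two synthetic membranes of matched pore size, including a drug solution control. Prefer consistently short lags and low binding. A large gap between solution and formulation cannot qualify a membrane: vesicles may associate with it, mimicking slow release and even reversing rankings. Check the receptor for lipid, since vesicle passage inflates rates.
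- Choose a receptor dissolving ten times the highest expected concentration. Try buffered hydroxypropyl beta-cyclodextrin, then ethanol or surfactant if necessary, checking that vesicles survive.
- Start at 32 °C and 600 rpm with degassed medium, an occluded 300 mg dose and six samples over six hours.
- Train on commercial hydrocortisone cream to save material.

Before reporting differences, demonstrate assay sensitivity and drug stability in receptor, mass balance, linearity against square root of time, slope CVs below 15% and discrimination between 50, 100 and 150% strengths. Compare six cells per prototype, randomised across days, using confidence intervals. Faster release need not mean better skin delivery.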